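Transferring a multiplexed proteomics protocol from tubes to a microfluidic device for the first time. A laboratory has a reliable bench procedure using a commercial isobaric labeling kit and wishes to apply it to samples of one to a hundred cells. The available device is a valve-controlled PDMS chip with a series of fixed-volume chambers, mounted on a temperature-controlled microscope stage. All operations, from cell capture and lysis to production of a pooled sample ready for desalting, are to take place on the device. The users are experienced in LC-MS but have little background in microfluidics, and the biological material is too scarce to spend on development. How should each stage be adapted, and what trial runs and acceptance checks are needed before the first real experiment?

Convert the protocol to a sequence of additions with no intermediate cleanup, and develop it on standard digest and a similar cultured cell line. Calculate each stock from the cumulative chamber volume, preserving reagent concentrations, since bench reagent-to-protein ratios become too dilute. These are reasonable starting conditions:

- Precoat with 0.1% dodecyl maltoside (DDM) to limit adsorption. Capture cells, wash away serum with PBS, and count them by imaging.
- Lyse in 0.1% DDM and 50 to 100 mM HEPES or TEAB, pH 8.5, at 70 °C for 20 minutes. Avoid Tris at this stage, since it consumes label. Reduction and alkylation can usually be omitted.
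- Digest with 10 to 20 ng/µL trypsin/Lys-C at 37 °C for three hours.
- Label for an hour at room temperature with about 3 mM fresh reagent. Deliver it in buffer with 10% acetonitrile, mixed just before use, since neat acetonitrile escapes through PDMS.
- Quench for an hour with 200 mM Tris, pH 8, added to about 50 mM final. This replaces the usual hydroxylamine, which can produce bubbles and darken PDMS channels when followed by formic acid. Acidify to 1% formic acid, or up to 5% if needed to reach pH 3 or below, then pool and rinse into a low-bind vial.

Run the trials in this order:

- Use dye to check valves, mixing and lane isolation, then run the full reagent sequence without cells. Require no bubbles or wall changes, under 10% volume loss, and no suppression of a spiked digest by silicone extractables.
- Process standard digest against a tube control. Aim for at least 70% recovery, 98% lysine labeling, 95% N-terminal labeling, and empty channels below about 2% after isotope correction. Add an unlabeled peptide after the quench, and increase Tris time or concentration if it acquires tags.
- Process zero, one, ten and a hundred cultured cells on three chips. Require signal that scales with input, single cells clearly above blanks, missed cleavages near bench values, and median CVs below about 20% for replicate lysate.

Evaporation through PDMS is the usual surprise, so humidify the stage, fill control lines with water, and measure temperature at the chip. Keep single cells and hundred-cell samples in separate plexes to limit reporter spillover. If labeling or quenching fails these checks, collect lanes separately and finish in low-bind wells. Commit real material after three consecutive passes.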